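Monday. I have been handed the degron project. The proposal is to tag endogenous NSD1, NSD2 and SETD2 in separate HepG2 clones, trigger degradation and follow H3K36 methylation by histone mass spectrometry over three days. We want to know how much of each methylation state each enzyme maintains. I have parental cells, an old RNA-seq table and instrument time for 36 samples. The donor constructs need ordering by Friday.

NSD1 in HepG2 is the pairing that stops me. That transcript sits at roughly a hundredth of TBP or lower in this line. If there is no protein to degrade, I will spend months measuring noise and side effects of the degrader, and a flat H3K36me2 curve will look like compensation.

Before ordering, I will convert our table to parts per million: gene value divided by protein-coding total, times 1,000,000. Anything under about 1 is suspect. Then I will test all three targets in our parental cells by RT-qPCR, reading raw Ct values against a control without reverse transcriptase, and by western blot. Both assays need an expressing line alongside.

NSD1 knockout phenotypes have been reported in HepG2, but their explanation is unsettled. Low RNA does not exclude protein either, so a correctly sized band that disappears with siRNA would justify the construct.

If I detect nothing, its instrument slots go to the enzymes that pass. NSD2 loss might then remove more H3K36me2 than the proposal expects, though I will have to test that.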